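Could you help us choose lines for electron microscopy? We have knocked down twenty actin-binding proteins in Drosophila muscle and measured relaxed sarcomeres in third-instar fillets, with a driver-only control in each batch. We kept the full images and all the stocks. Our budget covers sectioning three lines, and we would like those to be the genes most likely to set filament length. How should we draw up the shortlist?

The usual move is to rank lines by their distance from the control mean, but that can spend your budget on growth genes. Smaller third instars tend to have shorter sarcomeres, whatever made them small. I would proceed this way.

First, treat the screen as a pilot. Remeasure VL3 only, noting end-to-end fibre length, and plot sarcomere spacing against it for each line. Not every lab finds the same dependence, so establish yours.

Second, repeat the promising lines with evenly pinned, similarly sized larvae, accepting only fibres within a preset interval shared with controls, for example 400–500 µm. This matters most. Leave out Tubby carriers, whose sarcomeres and filaments are already short.

Third, rerank using one average per animal, recording exclusions and confirming comparable fibre lengths. Cross-check with `sarcomere_length ~ genotype + fibre_length + batch`. For hypercontracted lines, consider unmatched values and body mass too, as matching could discard a true hit.

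Last, test crawling and stain myosin for A-band changes. Long sarcomeres in sluggish larvae may follow from reduced contraction, so favour three lines whose effects persist and whose movement is normal.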